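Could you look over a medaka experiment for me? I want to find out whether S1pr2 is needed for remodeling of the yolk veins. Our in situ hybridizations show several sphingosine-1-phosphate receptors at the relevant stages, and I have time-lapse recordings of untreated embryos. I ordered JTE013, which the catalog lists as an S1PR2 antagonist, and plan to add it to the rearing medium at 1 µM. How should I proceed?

A drug's catalog target comes from mammalian receptors, and the drug may act differently in a fish embryo. In zebrafish, 50 µM JTE013 does not rescue S1pr2 overexpression, the S1PR3 antagonist TY52156 acts selectively on S1pr1 at 100 µM, and 50 µM VPC23019 seems to block at least four subtypes. Those assignments lack binding data and cannot be transferred to medaka, so establish your own.

1. Make mRNA for medaka S1pr2 and each of the other receptors you detected.
2. Inject each separately at the one-cell stage, adjusting the amount until it produces a reproducible defect.
3. Divide every group between vehicle and each antagonist, treating while the defect develops. Include tolerated doses up to 50–100 µM, since 1 µM is far below the zebrafish working concentrations.
4. Count affected embryos, and keep a drug and dose only if the affected fraction falls for S1pr2 alone.
5. Use that condition on the yolk veins, then confirm the result by transient CRISPR knockout.

If nothing passes, rely on genetics. Normal veins after unvalidated JTE013 would not show that S1pr2 is dispensable.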